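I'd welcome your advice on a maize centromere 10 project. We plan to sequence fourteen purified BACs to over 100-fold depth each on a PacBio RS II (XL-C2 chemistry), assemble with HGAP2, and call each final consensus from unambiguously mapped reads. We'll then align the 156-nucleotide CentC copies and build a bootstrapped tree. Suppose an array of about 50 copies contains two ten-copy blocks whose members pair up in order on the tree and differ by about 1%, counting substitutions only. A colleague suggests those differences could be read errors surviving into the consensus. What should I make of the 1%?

Ten CentC copies span about 1,560 nucleotides, so 1% divergence means roughly 15 or 16 substitutions between the blocks. The question is whether consensus errors could supply anything like that number.

Individual RS II reads have error rates of roughly 10 to 15%, but the errors are largely random and mostly insertions and deletions. At over 100-fold depth, a polished consensus should be around 99.99% accurate or better, and what remains is mainly small indels in homopolymers, which you aren't counting. Even at one error per 10,000 bases, you would expect only about 0.3 errors across both blocks, some fifty times too few.

Repeats could undermine that calculation if reads were assigned to the wrong copies. Here, however, each block is only about 1.6 kb and the whole array about 7.8 kb. Reads several kilobases long can cover a block together with its distinguishing neighbours, and many will reach flanking sequence. You are also assembling purified BACs and calling the consensus from unambiguously placed reads. Any residual mixing between the blocks would tend to erase their differences, making them look more alike.

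The tree is informative too. Random errors would lengthen terminal branches slightly, but would not make ten copies pair with ten others in the same order. That pattern is what you expect when a stretch of the array is duplicated as a unit.

You should treat the 1% as real sequence divergence. The blocks most likely arose through a relatively recent duplication of a ten-copy segment and have since accumulated about 16 substitutions between them.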